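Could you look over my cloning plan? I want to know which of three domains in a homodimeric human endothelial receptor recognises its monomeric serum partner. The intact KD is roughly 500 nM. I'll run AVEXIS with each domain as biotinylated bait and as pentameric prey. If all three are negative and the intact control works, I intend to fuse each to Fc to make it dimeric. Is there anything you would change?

I would put surface plasmon resonance ahead of the Fc cloning, using the very baits that score negative. With a homodimeric receptor, AVEXIS can miss an isolated domain in both directions even though that domain, once on a chip, binds with essentially normal affinity. You may already own the construct you need.

Use a streptavidin chip in HBS-EP at 37°C. Give the reference cell about 150 response units of biotinylated tag, and scale the other cells by mass, so a construct three times as heavy gets 450. Immobilise the intact ectodomain as well as each domain.

Gel-filter the serum partner immediately beforehand and inject 50 nM to 5 µM at 20 µl/min. Regenerate after each cycle and verify that replicate traces coincide. Subtract the reference, then obtain KD from plateau = maximum response × concentration / (KD + concentration).

Get the intact control working before interpreting anything. If it is the sole binder, try more fragment on the surface and check folding, and only then make Fc fusions or adjacent pairs. If a domain gives a saturable curve with a KD around 500 nM, report it as carrying the main site.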